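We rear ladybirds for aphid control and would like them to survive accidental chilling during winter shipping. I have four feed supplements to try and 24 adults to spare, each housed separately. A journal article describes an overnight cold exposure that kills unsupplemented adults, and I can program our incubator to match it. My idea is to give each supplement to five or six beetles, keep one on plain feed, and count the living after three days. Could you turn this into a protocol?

Test just one supplement, with twelve beetles randomized to it and twelve to plain feed, all chilled on the same night. Your stock may tolerate the published exposure quite well. If so, every supplement would yield survivors, and a solitary control could easily die by chance and make all four look useful.

Check the article's untreated sample size, n, at that exposure. Total mortality only puts survival below 1 − 0.05^(1/n) with one-sided 95% confidence, so two dead beetles leave room for 78%. A slightly colder setting is no substitute for controls.

Know what twelve can detect. The requirement per group is approximately 16p(1 − p)/d² + 2/d, where p is the midpoint of the survival rates and d is their separation, giving 80% power at two-sided 5% significance. Even 90% versus 30% needs fourteen, so rear more if possible.

Analyze the counts with Fisher's exact test, and decide now on an injury measure for both groups, such as aphid consumption. Reduce the controls only after many have consistently died in your own incubator.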